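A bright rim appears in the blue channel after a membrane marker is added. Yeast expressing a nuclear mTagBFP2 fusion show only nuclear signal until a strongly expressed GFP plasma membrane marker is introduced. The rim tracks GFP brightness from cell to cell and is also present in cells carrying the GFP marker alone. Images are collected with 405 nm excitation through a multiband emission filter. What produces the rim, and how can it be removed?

The rim is GFP bleeding into your blue channel. GFP absorbs some 405 nm light, and the multiband filter passes its green emission along with the blue from mTagBFP2. A monochrome camera cannot tell them apart, so a bright membrane marker shows up in the blue image. Your GFP-only cells confirm this, and there is no reason to think the nuclear fusion has moved.

I would try these fixes in order.

1. Put a single-band blue emission filter in the light path for the 405 nm exposure. Something around 450/50 or 445/45 works, provided it cuts off by about 480 nm. You can usually keep the multiband dichroic, and a filter wheel adds little delay. An existing single-band DAPI cube is a quick way to try this, as long as it isn't a long-pass.
2. If you can't change filters, subtract the GFP contribution. In GFP-only cells, subtract background from both channels and measure the ratio of blue to green intensity at the rim. Multiply each background-subtracted experimental green image by that ratio and subtract it from the blue. This needs identical settings, registered channels and no saturated pixels, and it leaves some extra noise.
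3. If the blue signal is too weak for subtraction, reduce the marker's expression with a weaker promoter, or replace GFP with mNeonGreen, which is excited much less at 405 nm. A red marker such as mScarlet-I is another option, but check it alone too, since the multiband filter may also pass red.

Sequential acquisition alone won't help, because the 405 nm light itself excites the GFP. Lowering its power dims the rim and nucleus together.

To verify the fix, image GFP-only, BFP-only and untagged cells with the same settings and display range. The GFP-only strain should now match the untagged one in blue. Acquire green before blue and keep the violet exposure short, since it can bleach GFP or alter its fluorescence and skew your correction.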